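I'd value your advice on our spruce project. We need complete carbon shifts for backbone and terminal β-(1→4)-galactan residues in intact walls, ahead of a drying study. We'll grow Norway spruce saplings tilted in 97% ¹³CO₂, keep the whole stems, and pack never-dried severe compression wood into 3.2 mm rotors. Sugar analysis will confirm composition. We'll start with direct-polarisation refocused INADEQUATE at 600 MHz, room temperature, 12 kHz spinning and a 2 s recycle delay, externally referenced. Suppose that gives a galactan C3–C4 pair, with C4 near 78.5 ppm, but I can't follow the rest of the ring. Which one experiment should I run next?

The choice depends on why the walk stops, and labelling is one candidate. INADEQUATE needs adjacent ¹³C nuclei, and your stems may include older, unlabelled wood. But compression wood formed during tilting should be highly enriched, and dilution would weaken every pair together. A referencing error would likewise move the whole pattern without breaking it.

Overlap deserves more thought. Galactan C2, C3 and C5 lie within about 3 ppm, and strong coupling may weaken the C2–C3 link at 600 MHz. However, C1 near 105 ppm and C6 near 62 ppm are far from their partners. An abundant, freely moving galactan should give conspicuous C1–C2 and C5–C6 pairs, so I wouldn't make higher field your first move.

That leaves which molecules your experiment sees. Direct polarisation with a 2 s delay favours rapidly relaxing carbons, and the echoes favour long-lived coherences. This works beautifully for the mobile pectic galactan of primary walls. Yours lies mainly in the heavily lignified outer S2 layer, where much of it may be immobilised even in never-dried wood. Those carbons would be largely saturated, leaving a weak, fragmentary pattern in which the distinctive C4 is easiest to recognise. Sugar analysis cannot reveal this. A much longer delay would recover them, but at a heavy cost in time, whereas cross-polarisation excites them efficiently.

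Stronger signals need not be resolved ones, however, and your conditions don't tell me the linewidths. That part comes from a small set of measurements on pine compression wood: its galactan tends to be disordered as well as immobile, so even cross-polarisation INADEQUATE loses much of the ring among cellulose signals. Spruce may well behave alike.

Your next experiment should be cross-polarisation proton-driven spin diffusion, with 30 ms mixing, so that each C4 reports its whole residue. Collect a matching spectrum of galactan-poor opposite wood from the same stems. After scaling to cellulose, subtract its slices at 78.5 ppm for 4-linked galactose and 69.5 ppm for chain ends. Check that each difference gives a complete pattern, from C1 near 105 ppm to C6 near 62 ppm.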